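Dear colleague,

Molecules go on reacting and rearranging while a sample waits, often without disturbing the features that we routinely inspect.

When nematodes are warmed with detergent and a protease to open their tough coats, their RNA can break into pieces. Nucleases probably get to work before they are inactivated. The amount recovered is normal, so a concentration reading gives no warning.

Similarly, when respiratory syncytial virus is refrigerated for use in antibody tests, its fusion protein refolds of its own accord. Within days the original form can be nearly gone, while an antibody that recognises both forms still binds well.

In both, the material remains while the property of interest slips away. Now to your plan.

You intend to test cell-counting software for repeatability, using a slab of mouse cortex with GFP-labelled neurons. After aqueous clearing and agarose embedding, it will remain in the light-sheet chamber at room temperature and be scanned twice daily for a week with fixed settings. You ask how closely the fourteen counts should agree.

You are treating measurements of an ageing specimen as replicates. If it changes in one direction, the readings will trend as well as scatter. Your neurons will all still be there, like the RNA and the viral protein, but their fluorescence will weaken with standing and with each exposure. I would expect counts to slide as dim cells are missed, and the software to get the blame.

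The comparison cannot tell us the chemistry or the cure. What helps in practice, for reasons unknown, is EDTP, sold as Quadrol. Put it at 1% (w/w) in the matching solution, agarose and chamber. Resist adding much more, since 10% may alter tissue size. Expect roughly 40% more brightness and slower fading, though some loss will remain. Allow about a day for a slab to equilibrate, which is only a starting guess, and then track the intensity of the same few cells beside every count.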